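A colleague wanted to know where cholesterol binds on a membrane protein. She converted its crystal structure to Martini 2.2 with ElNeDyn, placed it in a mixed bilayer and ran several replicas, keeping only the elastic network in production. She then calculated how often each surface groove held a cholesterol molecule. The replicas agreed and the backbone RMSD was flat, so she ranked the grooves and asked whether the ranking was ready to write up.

The ranking needs a side-chain check first. ElNeDyn ties backbone beads together, so a bulky residue that belongs against the core can swing into the membrane and change cholesterol binding. Backbone RMSD will not show this, and all replicas may do it.

She should map the crystal structure to beads and, for each bulky residue in or beside a groove, measure the distance from its outermost bead to a core backbone bead. She should then follow that distance through her runs. A lasting outward flip counts as artificial if experimental structures and atomistic simulations consistently keep the residue inward.

Only those residues need a harmonic restraint on that distance, centred on the reference value. A starting force constant is RT/σ², where σ is the atomistic standard deviation. She should restart from the correct orientation, keep the restraint throughout production, confirm the orientation and report both sets of occupancies.

The evidence for this artefact comes from one protein family. If her side chains stayed in place, she should leave them unrestrained.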